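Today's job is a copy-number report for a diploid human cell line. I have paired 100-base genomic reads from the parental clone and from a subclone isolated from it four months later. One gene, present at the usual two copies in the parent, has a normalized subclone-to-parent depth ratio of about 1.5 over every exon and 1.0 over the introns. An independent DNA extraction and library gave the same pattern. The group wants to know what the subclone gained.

This looks like a new retrocopy. Could a complete duplicate give the same picture? That happens when a copy is old enough for its introns to have diverged until short reads no longer align, while its exons remain conserved. Here the gain arose within four months of culture. A complete duplicate that young would have introns practically identical to the source gene, and they would rise to 1.5 along with the exons. They have not risen, so I can take the flat introns at face value.

With R at 1.5, the usual estimate of 2R − 2 gives one extra copy. The repeat from fresh DNA also makes stray cDNA in a single library an unlikely explanation.

I will do the routine annotation with the reads in hand, collecting exon-exon junctions and looking for a poly(A) tail and mates that locate the insertion. There is no reason to order long reads to search for divergent introns. My report will say that the subclone gained about one intronless copy, consistent with retrotransposition during culture.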